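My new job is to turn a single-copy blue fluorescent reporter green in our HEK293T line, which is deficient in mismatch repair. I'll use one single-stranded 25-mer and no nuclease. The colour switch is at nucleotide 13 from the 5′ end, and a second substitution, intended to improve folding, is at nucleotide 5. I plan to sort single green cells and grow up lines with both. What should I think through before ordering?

Green will tell me about nucleotide 13, but it won't vouch for nucleotide 5. In mouse embryonic stem cells without mismatch repair, this layout delivers the outer change to only about one selected clone in ten, because the oligo is cut internally on the 3′ side of that change. Protecting the tip won't prevent that. A terminal acridine or locked nucleic acid (LNA) could even fool me by giving more green cells with much the same proportion incomplete.

I'll make nucleotide 13 an LNA and place phosphorothioates at linkages 5–6, 6–7 and 7–8. They need to be right there, since three linkages further along works much less well. In the mouse cells this gives about nine in ten, though for HEK293T that is only a hope.

So I'll also order the oligo without phosphorothioates, transfect both, count green clones per cell plated and sequence about 20 from each. If the plain one keeps the folding change, I'll use it. If protection clearly improves the share and leaves enough double-edited clones, I'll build the lines from that.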